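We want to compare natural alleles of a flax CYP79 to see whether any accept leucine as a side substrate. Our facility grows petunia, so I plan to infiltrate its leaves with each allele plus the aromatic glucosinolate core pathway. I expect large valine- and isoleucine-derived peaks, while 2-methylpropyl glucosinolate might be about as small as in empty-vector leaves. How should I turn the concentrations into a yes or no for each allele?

What stands out is that your deciding peak may be no bigger than background, in leaves carrying a very active CYP79. In Nicotiana benthamiana, that same background product disappears when CYP79A2 joins the aromatic pathway, so subtracting the empty-vector value can cancel a real side activity. Petunia hasn't been shown to do this, but you lose nothing by leaving values unsubtracted.

Run CYP79A2, which doesn't use leucine, alongside empty vector and your alleles, with the same downstream strains and doses. Quantify all products in both controls, with sensitivity reaching well below background. Present each allele's measured values next to both, and name the pathway.

For small peaks, bracket the allele's contribution between max(0, M − B) and M, where M is its mean and B is the empty-vector mean. This is before sampling error and assumes no rise in host production.

Score alleles significantly above empty vector as increasing the leucine product. Score those level with it as unresolved, and take them to a direct assay, trying oxime formation in microsomes supplied with only leucine first.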